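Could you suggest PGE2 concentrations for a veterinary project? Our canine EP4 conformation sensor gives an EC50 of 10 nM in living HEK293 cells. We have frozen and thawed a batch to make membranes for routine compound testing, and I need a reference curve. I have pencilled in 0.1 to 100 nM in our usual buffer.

That series could pass off a half-finished curve as the maximum. Prostanoid receptors often lose affinity when cells are broken, even with unamplified sensors in identical buffer. Plan for a membrane EC50 about 10 to 30 times higher, here 100 to 300 nM. Use eight half-log points from 3 nM to 10 µM, solubility permitting, and confirm a plateau before normalizing. Results differ between laboratories, and applying this to the dog receptor is an extrapolation, so measure your own shift against living cells run alongside.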